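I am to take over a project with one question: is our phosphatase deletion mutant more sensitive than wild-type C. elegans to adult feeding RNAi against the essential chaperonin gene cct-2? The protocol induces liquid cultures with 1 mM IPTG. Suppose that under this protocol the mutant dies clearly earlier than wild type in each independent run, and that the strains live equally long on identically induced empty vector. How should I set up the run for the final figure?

The survival gap between two genotypes on essential-gene RNAi can depend on how strongly the bacteria are induced. I think of gcn-2 adults on rrt-1 RNAi, which fall about 10% short of wild-type lifespan at 0.25 mM IPTG but die about as soon as wild type at 1 mM. That might carry over to other clones, so if my strains were both dying early along a single curve, I would want the lower dose before calling the result negative.

But my strains come apart at 1 mM, and they do so in every run. The danger with full induction is missing a sensitivity, and this one is in plain view. Their matching lifespans on empty vector also tell me that the mutant is not simply short-lived. A weaker induction might widen the gap or narrow it, but I have only been asked whether the mutant is more sensitive. Doubling the plates would add nothing I need for that.

So the work is straightforward. I'll grow the cct-2 and empty-vector bacteria side by side, induce both liquid cultures as the protocol says, and seed the plates. I'll synchronize the two strains and move them onto each food as young adults on the same day. That gives four groups, each with about 100 worms spread over several plates.

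I'll code the plates so that I score them blind, check for deaths on a fixed schedule, and censor lost animals by the same rules throughout. Then I'll plot all four curves, compare the genotypes with a log-rank test, and report how much lifespan each loses relative to its own control. The legend will give the induction conditions, and the independent runs will be tabulated separately so that readers can see the effect repeat.

I am keeping 1 mM for the final figure.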